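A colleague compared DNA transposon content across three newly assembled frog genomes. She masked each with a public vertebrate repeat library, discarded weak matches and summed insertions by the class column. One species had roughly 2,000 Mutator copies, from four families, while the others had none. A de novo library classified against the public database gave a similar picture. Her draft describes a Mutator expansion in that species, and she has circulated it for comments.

Every hit takes its superfamily from a library entry, so these 2,000 copies rest on just four labels. If those are wrong, the expansion is not a Mutator expansion at all. Dropping weak matches cannot reveal this, and the de novo library may simply have inherited the same names. Vertebrate Mutator assignments are poorly supported, and occurrence in only one frog calls for scrutiny, although horizontal transfer could explain it.

Before accepting the claim, I would ask for six-frame translations of the four consensuses. Compare them with independent, trusted Mutator, hAT and P transposases, then add them to a curated catalytic domain alignment. Both aspartates, the glutamate and the neighbouring conserved blocks should line up. Resolve doubtful but alignable cases with a maximum-likelihood tree. A family with no recognisable transposase qualifies only through termini and target site duplications shared with a validated one.

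Also search all three assemblies by tBLASTn with a transposase from each Mutator clade, vetting the hits likewise. Then recount. Should nothing survive, the draft should say "none confirmed", with the original tally in a footnote.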